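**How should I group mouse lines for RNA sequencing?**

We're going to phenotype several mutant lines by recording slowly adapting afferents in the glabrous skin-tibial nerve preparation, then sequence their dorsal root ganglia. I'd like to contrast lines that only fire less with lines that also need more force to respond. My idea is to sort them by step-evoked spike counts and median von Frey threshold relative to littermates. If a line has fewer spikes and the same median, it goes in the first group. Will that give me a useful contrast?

Your contrast depends on the "only fires less" label, and that sorting rule can't support it. In mouse single-fiber recordings, firing can be reduced while von Frey medians are identical. Filaments sample force in jumps, so a line with a real threshold increase could land in your first group and blur the expression differences. A nonsignificant test wouldn't show equivalence either.

Assign the labels with a continuous force ramp, which detects threshold increases in slowly adapting C, Aδ and Aβ fibers in your preparation. The evidence that it outperforms filaments is slim, being inferred from mouse recordings that used the methods separately. Use it regardless, because you need a bound on how far each line's threshold could have moved.

1. Before recording, define the smallest threshold increase you would consider biologically meaningful for each fiber class.
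2. Maintain the tissue in oxygenated buffer at 32 ± 0.5°C and pH 7.45 ± 0.05, and search for single receptive fields with a blunt glass probe.
3. Sort units by conduction velocity: under 1.2 m/s is C, 1.2–10 is Aδ, and over 10 is Aβ. Collect a 2-minute baseline.
4. With a feedback-controlled stimulator and a flat, round 0.8 mm tip, increase force from 0 to 100 mN over 10 seconds. The force at the first action potential is that unit's threshold.
5. Measure firing separately with 10-second holds at 2, 5, 10, 20, 40, 100 and 150 mN, resting 1 minute between them.
6. For each line and class, compute the mutant-minus-littermate threshold difference with its confidence interval.

Among lines with reduced firing, put those whose intervals exclude a meaningful shift in the first group, and those with a clear, meaningful increase in the second. Mark the remainder as unresolved and leave them out of the sequencing contrast.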